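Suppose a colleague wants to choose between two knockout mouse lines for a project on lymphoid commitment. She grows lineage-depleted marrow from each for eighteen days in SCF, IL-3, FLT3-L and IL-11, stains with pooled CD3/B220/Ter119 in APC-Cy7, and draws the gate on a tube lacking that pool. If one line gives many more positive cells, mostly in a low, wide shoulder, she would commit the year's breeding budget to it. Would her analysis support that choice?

It would not, because the shoulder may contain no differentiated lymphoid cells. Mast cells accumulate in long-term IL-3 marrow cultures and can take up staining antibodies nonspecifically. Her fluorescence-minus-one (FMO) tube accounts for autofluorescence and spillover, but it holds none of the antibodies that might be sticking. The favored line could simply be making more mast cells.

She should repeat the stain with an extra tube for each genotype, keeping the other reagents and handling the same while swapping the pool for controls of matching isotype, fluorochrome and concentration. Wherever that tube is brighter than the FMO, the gate belongs above its dim population. FcεR1α in a separate channel, alongside CD11b/Gr-1, will let her count the mast cells in each line.

She should also check that positives in fresh marrow still pass. Raising a gate can sacrifice weak real staining, and isotypes only approximate the stickiness of the real antibodies.

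I would hold the breeding decision, and pursue lymphoid markers individually only if the difference between lines survives the new gate.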